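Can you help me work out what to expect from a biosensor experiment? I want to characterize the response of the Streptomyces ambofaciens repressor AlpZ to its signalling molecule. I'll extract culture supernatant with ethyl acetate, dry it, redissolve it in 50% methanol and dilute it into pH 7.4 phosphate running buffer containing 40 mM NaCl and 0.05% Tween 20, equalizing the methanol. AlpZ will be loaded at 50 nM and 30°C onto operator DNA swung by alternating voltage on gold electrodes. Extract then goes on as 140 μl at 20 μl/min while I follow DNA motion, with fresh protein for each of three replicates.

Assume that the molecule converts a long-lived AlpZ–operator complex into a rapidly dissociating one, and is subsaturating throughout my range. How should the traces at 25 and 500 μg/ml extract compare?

Let's start with the loaded chip. AlpZ adds drag and slows the DNA, so as it leaves, we see motion recover towards the bare-DNA level. The injection gives us 140 μl divided by 20 μl/min, or seven minutes, to watch.

Could flow alone wash the protein off? It removes AlpZ that has already dissociated, but this gentle flow won't pull it from its operator. To obscure the comparison, spontaneous release would need to be largely complete within a few minutes, whereas we have a long-lived complex, further favoured by low salt. Any slow loss is also common to both doses, as is the matched methanol. A brief buffer-plus-methanol run would give us that background.

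Now we write the observed release rate as the basal rate plus a ligand-dependent term. Below saturation, that term rises roughly in proportion to concentration, so twentyfold more extract gives roughly twenty times the extra rate, assuming simple binding and adequate delivery.

We should therefore see a much steeper, earlier recovery of DNA motion at 500 μg/ml, and a slower, possibly incomplete recovery at 25 μg/ml. Both head towards the same bare-DNA level, so we should compare rates, since the final signals won't differ twentyfold.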